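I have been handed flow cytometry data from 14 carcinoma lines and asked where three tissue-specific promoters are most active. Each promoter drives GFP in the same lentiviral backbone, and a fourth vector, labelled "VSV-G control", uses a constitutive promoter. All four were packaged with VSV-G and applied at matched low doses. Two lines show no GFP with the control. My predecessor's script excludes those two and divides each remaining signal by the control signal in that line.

Is this control a fair denominator? It would mislead me if the vectors entered through different glycoproteins. A line can resist VSV-G entry while readily admitting another envelope, so in an envelope comparison the script would discard usable lines and inflate ratios wherever VSV-G entered poorly.

Here, though, all four vectors carry VSV-G. Whatever limits the control's entry limits the test vectors' entry too, and that shared difference in delivery is just what I want to cancel. No vector in this set offers another way into the two negative lines.

I will keep the script. For each line, I will subtract the fluorescence of untransduced cells from the population mean, divide each promoter's value by the corrected control value, and summarise the replicates. I will label the result as activity relative to the constitutive promoter, since that promoter's strength can itself vary between lines. The two lines without a usable denominator will be excluded and listed as not evaluable with these vectors. Then I can rank the other twelve.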